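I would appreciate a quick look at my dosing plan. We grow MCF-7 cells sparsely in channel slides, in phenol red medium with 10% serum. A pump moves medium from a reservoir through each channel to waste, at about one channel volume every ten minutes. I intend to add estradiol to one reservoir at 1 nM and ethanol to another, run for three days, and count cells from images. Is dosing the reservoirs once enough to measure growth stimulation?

Yes, go ahead. A single dose can mislead in static wells, where the cells sit for days in their own secretions and those factors blunt the growth response to estradiol. Your medium passes over the cells once and goes to waste within minutes, so it cannot become conditioned in that way, and manual daily changes would add nothing. Match the ethanol concentration and flow rate between groups, and confirm that the tubing does not absorb the hormone. Then count while the cells are subconfluent and divide treated counts by vehicle counts.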